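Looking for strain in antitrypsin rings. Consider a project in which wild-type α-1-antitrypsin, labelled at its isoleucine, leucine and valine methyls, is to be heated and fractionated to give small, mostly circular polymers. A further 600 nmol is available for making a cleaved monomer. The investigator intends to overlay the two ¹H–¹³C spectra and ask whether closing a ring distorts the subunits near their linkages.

A hasty experiment would report strain at the base of sheet A. The investigator would choose Glu-C, which cleaves the loop without being captured, and find two clusters of methyls displaced by up to a few tenths of a ppm. Crystal structures would raise little suspicion, since the affected residues occupy very similar positions in the differently cleaved forms.

Yet the clusters depend on where the monomer is cut. Glu-C attacks P5–P4, whereas chymotrypsin attacks P1–P1′ and gives a spectrum nearly identical to that of the rings. The Glu-C product's inserted strand lacks four residues, which is the probable explanation, but a contribution from the displaced chain end has not been excluded.

The essential step is thus to digest with chymotrypsin. Combine the 600 nmol of antitrypsin with 400 nmol of the bovine enzyme, giving an enzyme-to-antitrypsin ratio of 1:1.5. Hold the mixture at 37 °C overnight and end the reaction with protease inhibitors. Part of the antitrypsin will be consumed as covalent complex. Recovery is hard to specify, but the procedure can supply a 2D sample.

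Next, load the digest onto an anion exchanger in 20 mM Tris, pH 8.0, and elute with a gradient of 0–1 M NaCl. Pool the cleaved monomer, leaving out fractions containing complex or uncut protein. Exchange monomer and rings into the same buffer and acquire both spectra at 328 K.

Where assignments are lacking, a separate Glu-C sample can provide them at 321 K without deuteration. Move them across using spectra collected under matching conditions, taking first the peaks that lie within 0.05 ppm in ¹H. Differences between that sample and the rings at valines 145, 173, 311 and 321 are not in themselves evidence of distortion.

For the question of strain, give up the protein lost as complex and measure every shift from the chymotrypsin-cleaved monomer.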